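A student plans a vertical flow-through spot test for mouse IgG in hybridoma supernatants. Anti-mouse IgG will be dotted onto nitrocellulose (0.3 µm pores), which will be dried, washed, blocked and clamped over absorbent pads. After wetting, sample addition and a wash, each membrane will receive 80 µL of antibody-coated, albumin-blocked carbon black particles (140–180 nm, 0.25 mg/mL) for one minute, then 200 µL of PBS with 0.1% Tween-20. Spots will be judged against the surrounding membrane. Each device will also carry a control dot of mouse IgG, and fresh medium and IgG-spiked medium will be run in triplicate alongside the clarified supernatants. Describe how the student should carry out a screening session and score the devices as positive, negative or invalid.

The student should run labelled devices for the supernatants alongside the fresh and spiked medium triplicates, keeping volumes and timing identical. Each is wetted, loaded and washed, then given 80 µL of resuspended conjugate for one minute and 200 µL of PBS-Tween, with every addition allowed to drain.

A device is positive if the control dot appears and the test spot is darker than both the surrounding membrane and the fresh-medium test spots. It is negative if only the control dot appears. It is invalid, and must be repeated, if the control dot is missing or the membrane is unreadable. The session counts only if fresh medium is negative and spiked medium positive.

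Mouse IgG bridges the capture antibody and carbon, while the control dot confirms that the conjugate binds. The 0.3 µm pores might seem tight enough to trap carbon, but the particles are only about half that width, albumin-coated and followed by a detergent wash. With clarified samples, unbound carbon should pass through, leaving distinct spots on a pale background.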